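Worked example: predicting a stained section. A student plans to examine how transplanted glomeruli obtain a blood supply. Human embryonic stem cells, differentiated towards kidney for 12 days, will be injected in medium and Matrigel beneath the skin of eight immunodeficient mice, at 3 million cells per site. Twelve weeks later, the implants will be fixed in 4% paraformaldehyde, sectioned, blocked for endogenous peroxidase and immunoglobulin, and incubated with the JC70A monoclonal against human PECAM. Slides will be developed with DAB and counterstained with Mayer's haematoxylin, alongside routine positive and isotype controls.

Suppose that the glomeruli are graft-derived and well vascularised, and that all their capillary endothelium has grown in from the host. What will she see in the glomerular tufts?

An antibody against human PECAM should leave mouse endothelium unstained, so the obvious prediction is that the tufts will have no brown capillary lining, however well vascularised they are.

That prediction would fail if the antibody also bound mouse PECAM, because host vessels would then turn brown and appear human. However, JC70A is a monoclonal that recognises human PECAM without appreciably staining the mouse protein, which is why it is used to distinguish human from host vessels in xenografts. Although it is a mouse antibody, the immunoglobulin block limits background from the secondary reagent, and the isotype control would reveal any remainder. The peroxidase block deals with red cells.

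The first prediction therefore holds. She will see tufts with blue nuclei and capillary loops, some containing red cells, but no specific DAB staining of their endothelium. They will resemble the isotype control, while vessels in the human positive control will be brown.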